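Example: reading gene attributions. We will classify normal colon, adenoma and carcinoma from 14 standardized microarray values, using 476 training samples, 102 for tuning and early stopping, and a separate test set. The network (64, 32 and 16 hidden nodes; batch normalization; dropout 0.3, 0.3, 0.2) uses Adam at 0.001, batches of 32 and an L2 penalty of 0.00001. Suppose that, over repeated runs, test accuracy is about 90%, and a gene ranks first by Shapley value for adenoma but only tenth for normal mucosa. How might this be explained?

The most natural explanation is that the network uses this gene mainly to distinguish adenoma from carcinoma, while other genes do most of the work of recognizing normal mucosa. The two rankings are entirely compatible.

Shapley values are calculated separately for each output. For a given sample, they divide the difference between a class's score and its baseline among the 14 inputs. Genes are then usually ranked by their mean absolute contribution across samples. Three outputs therefore give three rankings, each answering a different question.

Imagine that the gene tends to be high in adenoma, low in carcinoma and intermediate in normal tissue. Imagine also that several other genes change sharply between normal tissue and both kinds of tumour. Those genes settle whether a sample is normal, leaving little for ours to add. They say much less about which kind of tumour it is, and here our gene becomes decisive. A high value moves probability from carcinoma to adenoma while barely changing the probability of normal mucosa. Rank is also relative, so a gene in tenth place may still contribute something, with nine others contributing more.

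We might wonder whether the contrast is an accident of training, since random initialization and dropout can shift credit among correlated genes. That would be a reasonable explanation for a single fit or a swap between neighbouring ranks. Here the gap spans most of the panel and persists over repeated runs, in models that classify about 90% of held-out samples correctly, so training noise is an unlikely cause.

Plotting the gene's expression against its signed Shapley values for each class would show which pattern applies and in which direction it acts. The rankings themselves tell us that it is the model's most influential input for calling adenoma and a lesser one for calling normal mucosa.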